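A brain imager would naturally assume that deleting corrupted frames leaves clean scans. But people lose different numbers of frames, and estimated connections between brain regions can track that loss even when average head motion seems harmless. Cleanup is itself a variable, and its extent needs examining.

**Worked case**

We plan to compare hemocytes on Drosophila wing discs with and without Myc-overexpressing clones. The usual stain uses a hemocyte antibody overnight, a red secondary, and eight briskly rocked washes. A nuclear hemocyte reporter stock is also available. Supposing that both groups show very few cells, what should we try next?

Repeated purification precedes this measurement, and such steps can remove the target along with the dirt. Washes stand in for frame deletion, although here the loss is physical. Recruited hemocytes may go down the sink, leaving a false negative.

Unlike lost frames, however, some lost cells improve the comparison. Unwashed discs carry a fluctuating crowd of loose hemocytes, and recruits probably outlast these under mild agitation. Uneven retention is what we want to measure.

Switch to the reporter. Mount both groups after zero to five gentle 10-minute washes, and after the full stain. Reports conflict, so this curve must confirm the effect locally. Around three or four washes, look for steady, low controls while competing discs retain cells, then keep those conditions for independent samples.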